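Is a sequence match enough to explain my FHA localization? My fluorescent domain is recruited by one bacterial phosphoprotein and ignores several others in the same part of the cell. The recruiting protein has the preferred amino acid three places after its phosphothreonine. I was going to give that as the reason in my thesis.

Best answer: No. A protein can lose that residue and still recruit, while a neighbor given it stays dark. Test two further explanations, both still tentative. For an additional binding surface, compare predicted complexes with the intact phosphoproteins, then mutate a target-specific contact on each partner separately and together. Rule out altered phosphorylation, reduced sensor levels, and aggregates before interpreting weaker localization. For dominance by a plentiful or exposed phosphosite, see whether domains preferring other peptides choose the same protein. Until then, describe the motif as a possible contributor.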